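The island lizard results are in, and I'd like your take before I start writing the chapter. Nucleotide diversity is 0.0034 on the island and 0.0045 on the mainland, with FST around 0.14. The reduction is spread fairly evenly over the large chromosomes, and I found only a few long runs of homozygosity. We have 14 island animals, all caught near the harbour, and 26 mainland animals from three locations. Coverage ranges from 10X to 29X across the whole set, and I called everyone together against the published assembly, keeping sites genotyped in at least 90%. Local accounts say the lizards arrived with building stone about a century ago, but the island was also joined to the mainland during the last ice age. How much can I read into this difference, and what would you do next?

You can provisionally say that the harbour sample is moderately differentiated and about a quarter less diverse, but those numbers can't date its arrival. An even reduction fits drift under either history. Few long runs of homozygosity argue against a tiny recent founding group, though a larger or repeated introduction remains plausible.

First, calculate π for each mainland location separately, since pooling three sites against one can exaggerate the contrast. Use pixy with invariant sites included, bootstrap over blocks of about 1 Mb, and remove close relatives identified with KING.

Plot individual heterozygosity and distance to the reference against depth within each population, since shallow genomes can miss variants. If there is a trend, compare animals above where it levels off, or match depths by downsampling to 10X if too few remain. Your 90% filter could hide a trend by discarding variable sites. The effect may be small here, but repeat with looser call rates and see whether the gap holds.

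Then look at the history through PCA, pairwise FST and private alleles at equal sample sizes. Recent arrivals should carry mostly a subset of mainland variation, perhaps matching one location, whereas a relict should have more variants of its own. An unsampled source can mimic that, so compare recent and postglacial splits, with and without migration, in fastsimcoal2 or dadi, using data with no allele frequency filter.

If you can collect again, prioritise about ten animals from the far side of the island and ten from the stone's source, because the harbour is where newcomers would land even if natives lived elsewhere. Meanwhile, start writing, with both origins as hypotheses.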